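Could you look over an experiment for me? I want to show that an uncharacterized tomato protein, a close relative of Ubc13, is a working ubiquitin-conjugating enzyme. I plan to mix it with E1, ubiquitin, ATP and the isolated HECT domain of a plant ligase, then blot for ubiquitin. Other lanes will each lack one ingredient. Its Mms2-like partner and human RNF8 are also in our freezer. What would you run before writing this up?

A quick reading could credit your protein with chemistry it never performed. A truncated human HECT ligase can make chains with a protozoan E2 variant that has no catalytic cysteine, while the lane without E2 stays blank. The evidence is thin, so treat this as a risk to test with your plant proteins.

1. Above all, purify a folded catalytic cysteine-to-alanine mutant separately. Run it beside the wild type at equal concentration, keeping your no-E2 lane.
2. Test charging without ligase or partner, since the partner can deplete the thioester band. Use 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP for up to ten minutes at room temperature. Look for a shifted band that reduction removes.
3. Cross-check with RNF8, running both ligases with and without the partner, which Ubc13-type enzymes may need for chain building. Look for monoubiquitination and free chains before calling anything inactive.

Report transfer if the wild type charges and makes product while the mutant makes none. If both smear, hold the claim and try fresh preparations first.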